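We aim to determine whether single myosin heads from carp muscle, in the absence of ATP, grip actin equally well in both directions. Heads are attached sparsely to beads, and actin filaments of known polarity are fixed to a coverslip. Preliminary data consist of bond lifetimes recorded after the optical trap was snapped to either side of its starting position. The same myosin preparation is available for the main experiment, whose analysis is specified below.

**Primary measurement.** Our conclusion will rest on slow force ramps. Reading the preliminary lifetimes as a function of force alone would assume that the bond retains no effect of the snap. Yet abrupt loading can produce an asymmetry that is missing under ramps, and neither larger samples nor removal of short events repairs an altered bond. This behavior is documented for a single dynein fragment, with no confirmed mechanism or safe loading threshold, so we will test whether it applies to myosin.

**Acquisition.** The trap will remain stationary at 0.06 pN/nm while the stage travels back and forth along the actin at 90 nm/s, nominally giving 5.4 pN/s. Eligible attachments must begin at zero force. Rebinding before the bead regains the trap center will be excluded.

**Estimation.** Compliance reduces the loading rate and makes it vary with force, so we will estimate r(F) from linear fits to each event's final 200 ms. For each direction, we will compute k(F) = r(F)p(F)/S(F), where p denotes the probability density of rupture forces and S denotes the proportion surviving to F. We will bootstrap confidence intervals and compare the two rupture-force distributions with a Kolmogorov–Smirnov test.

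**Controls.** Complete nucleotide-free dynein motor domain on microtubules will test our sensitivity, and should withstand roughly one and a half to two times as much force backward as forward. We will check low-force myosin rates against unloaded fluorescence lifetimes, allowing that vertical trap forces may hasten release. We will also verify that the heads are in the intended rigor state.

**Interpretation.** Ramp and preliminary rates will be overlaid separately for each direction. Agreement will allow us to use both datasets. If they disagree, we will report the asymmetry as protocol dependent and vary the snap's rise time to investigate. A difference seen only after snaps will not be presented as an intrinsic property of myosin.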